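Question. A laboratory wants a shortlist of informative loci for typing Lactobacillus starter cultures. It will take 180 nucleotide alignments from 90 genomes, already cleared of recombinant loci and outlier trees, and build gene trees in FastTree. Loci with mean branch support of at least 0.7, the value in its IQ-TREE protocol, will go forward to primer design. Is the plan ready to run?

Model answer. Recombination is the usual concern with typing loci, but these have been screened for it. The weaker point is that a pass mark set for one scoring method is being applied to another. Two scores can share a range without being equally hard to earn, so the same mark may select quite different sets.

Among closely related bacteria, FastTree's SH-like supports run much higher than IQ-TREE's SH-aLRT supports, probably because its fixed model fits less well. A cutoff that rejects about half the loci in IQ-TREE can admit nearly all in FastTree, and primers would be ordered for weakly informative genes.

The plan therefore needs changing, because 0.7 does not transfer. Build each tree with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, average all internal supports including zeros, divide by 100, and then apply 0.7. If FastTree must be used, first recalibrate its cutoff against IQ-TREE.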